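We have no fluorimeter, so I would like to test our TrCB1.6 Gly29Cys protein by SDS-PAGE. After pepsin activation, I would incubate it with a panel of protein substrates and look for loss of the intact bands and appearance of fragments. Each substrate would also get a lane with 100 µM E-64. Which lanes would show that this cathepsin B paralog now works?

The deciding lanes are two you should add: identically processed glycine parent and a pepsin-only mock. Stop all activations with 10 µM pepstatin A and try adding substrate immediately, since the mutant is unstable.

Do not require the E-64 lane to look undigested. Restored TrCB1.6 partly resists that inhibitor, so fragments there do not disprove rescue. Assess protection separately against a vehicle sample held equally long.

If the mutant digests a substrate that stays intact in both the parent and mock lanes, conclude that proteolysis is restored.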